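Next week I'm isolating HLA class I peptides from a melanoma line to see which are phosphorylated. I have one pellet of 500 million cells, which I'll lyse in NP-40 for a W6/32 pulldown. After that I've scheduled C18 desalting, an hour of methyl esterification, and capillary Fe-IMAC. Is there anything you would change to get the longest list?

Swap C18 for a hydrophilic interaction (HILIC) tip. C18 can lose hydrophilic peptides and bring along NP-40 and polymers, which suppress ionization. Bind and wash on 10 µL polyhydroxyethyl aspartamide using 90% acetonitrile/20 mM ammonium formate (pH 3), then elute in two 100 µL passes of 50% acetonitrile/0.2% acetic acid.

Include 100 U/mL Benzonase and 2 mM MgCl₂ in EDTA-free lysis buffer, or DNA may clog the capillary. Replace the hour of esterification with two rounds of 15 minutes in the fume hood, since prolonged exposure increases side products.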